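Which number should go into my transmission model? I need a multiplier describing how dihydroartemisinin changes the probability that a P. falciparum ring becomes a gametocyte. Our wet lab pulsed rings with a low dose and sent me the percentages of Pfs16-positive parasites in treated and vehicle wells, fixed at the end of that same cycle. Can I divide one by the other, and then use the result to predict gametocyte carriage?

Best answer: Dividing those percentages assumes that every positive cell is becoming a gametocyte, but ring exposure can raise Pfs16 positivity within that cycle with no detectable gain in gametocytes. Your model could predict carriage that never occurs.

Ask for cultures kept in N-acetylglucosamine after the day-0 pulse. For each arm, compute 100 × day-4 gametocytaemia / day-1 parasitaemia, accepting only clearly D-shaped or elongated cells. Use the treated-to-vehicle ratio of those rates, or one from an independent reporter. The mismatch is too sparsely documented for a correction factor, so treat a Pfs16-only increase as unconfirmed.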